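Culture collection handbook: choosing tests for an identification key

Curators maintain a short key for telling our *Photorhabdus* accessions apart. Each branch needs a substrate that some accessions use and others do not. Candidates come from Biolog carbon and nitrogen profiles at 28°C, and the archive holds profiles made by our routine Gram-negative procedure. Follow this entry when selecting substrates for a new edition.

1. Treat archived negatives as unconfirmed. The routine fluid, IF-0a, reportedly inhibits growth and respiration of *Photorhabdus*, so a branch could rest on a false negative.
2. Profile the accessions again in sterile, ammonium-free M9 to avoid that inhibition. Combine 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A at pH 6.8.
3. Supply 0.05% w/v Casamino Acids on carbon plates, because inorganic nitrogen does not support tested strains. On nitrogen plates, supply only 20 mM D-mannose to provide carbon.
4. Verify the switch, since it has been examined in few strains. With both supplements present and equal cells and dye, IF-0a should give less color if it inhibits.
5. Standardize the inoculum by setting 48-hour LB colonies to 85% transmittance and diluting 1:100. Monitor 100 µL wells for 48 hours on triplicate plates.
6. Build branches only from reproducible differences, judged against negative controls. Print the fluid recipe on the key, because the answers depend on it.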